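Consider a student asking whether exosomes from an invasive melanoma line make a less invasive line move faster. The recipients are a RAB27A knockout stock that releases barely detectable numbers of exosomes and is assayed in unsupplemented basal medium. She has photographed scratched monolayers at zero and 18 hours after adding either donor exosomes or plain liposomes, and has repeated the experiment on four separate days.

Compare the two treatments directly. Calculate the fraction of each scratch closed, subtract the liposome mean from the exosome mean for each day, and report the average difference with its confidence interval.

Simple addition can miss an effect when recipients are already stimulated by their own exosomes and plentiful growth factors. That situation calls for lowering secretion with GW4869 and testing whether donor exosomes restore movement. These recipients, however, release almost no exosomes and receive no growth supplements. The background is already low, so an inhibitor would contribute little beyond possible side effects.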